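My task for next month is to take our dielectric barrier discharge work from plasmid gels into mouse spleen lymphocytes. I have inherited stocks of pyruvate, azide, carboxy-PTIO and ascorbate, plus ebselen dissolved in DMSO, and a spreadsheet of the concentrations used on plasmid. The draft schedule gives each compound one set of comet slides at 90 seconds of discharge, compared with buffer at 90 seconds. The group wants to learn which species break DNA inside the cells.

That schedule cannot distinguish a useless scavenger from one that causes breaks itself. Despite protecting plasmid, carboxy-PTIO can leave lymphocytes at roughly 60% comet damage before any discharge, and no higher afterwards. It looks benign in some other systems, and reports on ascorbate conflict, so only checking these cells will settle either.

My first week therefore goes to unexposed slides. Every compound and solvent gets the intended concentration, agarose, timing and temperature, with buffer and a positive control for reference. Concentrated DMSO harms cells and can dissolve agarose, so ebselen is out if it needs that much.

Anything reproducibly above buffer gets diluted or incubated more briefly, then retested on plasmid. If it cannot be both harmless and effective, I will replace it.

Next come three independent runs with matched vehicles, from zero through several nonsaturating exposures, especially as pyruvate and azide protection fades with time. After plotting raw scores, I will calculate 1 − (scavenger increase over baseline)/(vehicle increase over baseline), only for low, similar baselines. A high baseline leaves that species undetermined. Promising attributions will need an independent measurement.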